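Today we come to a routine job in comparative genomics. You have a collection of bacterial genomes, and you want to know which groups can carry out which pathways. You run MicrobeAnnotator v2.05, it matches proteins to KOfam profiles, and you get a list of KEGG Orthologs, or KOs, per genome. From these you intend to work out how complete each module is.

Don't count yet. Some profiles come without a score threshold, and there this program believes any match at all, so noise fills your pathways. Find those KOs in the profile metadata and throw them out. If you need one, make its hits reach the lowest score among the sequences that built the profile.

What about real relatives that miss an existing threshold? For unannotated proteins, go back to the unfiltered hits, halve the threshold, and demand an e-value of 1e-5 or better. If every surviving hit names the same KO, take it. Then you can count.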